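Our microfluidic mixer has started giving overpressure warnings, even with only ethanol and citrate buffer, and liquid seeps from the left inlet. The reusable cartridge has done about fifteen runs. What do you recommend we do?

Replace the cartridge and inspect the left inlet seal. Overpressure with plain ethanol and buffer after fifteen runs most likely means deposited lipid or RNA is partly blocking the channels, with the back pressure forcing liquid out at the inlet. Stop formulating until it's fixed, because a leak changes your flow ratio as well as losing material.

Let the pressure release, remove the cartridge and look for a cracked port or a flattened, swollen or nicked O-ring. Replace any damaged seal, then run a blank with a new cartridge and fresh syringes at your usual settings. If it runs dry at the inlet and without warnings, you're done. If pressure stays high, suspect a blocked connector or line, and, if your system allows, pump each side without the cartridge to find it. Check the syringe size and flow settings too. A leak at normal pressure points to the fitting, while warnings with nothing connected call for the manufacturer's service team.

If you have no spare and the cartridge isn't cracked, try cleaning it. Flush slowly with water to remove citrate, then ethanol to dissolve lipid, soaking for 15 to 30 minutes if the manufacturer permits. Water goes first because citrate salts can precipitate in ethanol. Don't force it, and only reuse the cartridge if it passes a blank at full flow.

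Before committing valuable RNA, make a small test batch and compare size and PDI with your usual values. Check size and encapsulation on any batches made since the trouble began, too. From now on, filter the buffer, make sure lipids are fully dissolved, flush immediately after each run and keep a spare cartridge.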